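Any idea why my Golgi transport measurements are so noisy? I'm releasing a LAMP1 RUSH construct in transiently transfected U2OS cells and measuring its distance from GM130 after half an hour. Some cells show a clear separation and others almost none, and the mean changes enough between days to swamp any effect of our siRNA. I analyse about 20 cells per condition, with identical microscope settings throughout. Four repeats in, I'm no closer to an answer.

My best bet is variable expression from the transient transfection. High expressers can overwhelm the hook and leak cargo before biotin, while other cells release late, so at 30 minutes you're comparing different stages of transport. Use a single hook-and-reporter plasmid, reduce the DNA and analyse a preset, modest intensity range. A stable population sorted for low expression is the lasting fix.

Geometry comes next. An intact Golgi ribbon twists, so the same separation looks large side-on and vanishes face-on. If you aren't using ministacks, give 33 µM nocodazole for three hours before release and keep it present. Add a trans marker and express cargo position as a fraction of the cis-to-trans distance.

Timing may contribute too, as LAMP1 can already be leaving the Golgi by 30 minutes. Try 0, 10, 20 and 30 minutes with 40 µM biotin in medium held at 37°C.

To distinguish these, plot separation against reporter brightness in your existing images. A trend, or Golgi signal in a no-biotin dish, points to expression or leakage. If two resident markers show similarly erratic separation, it's geometry.

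Sort this out in control cells before a fifth repeat. Then verify knockdown each time and compare it with its same-day control, using experiments as your n. If scatter persists, measure Golgi emptying live, which gives each cell its own baseline.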